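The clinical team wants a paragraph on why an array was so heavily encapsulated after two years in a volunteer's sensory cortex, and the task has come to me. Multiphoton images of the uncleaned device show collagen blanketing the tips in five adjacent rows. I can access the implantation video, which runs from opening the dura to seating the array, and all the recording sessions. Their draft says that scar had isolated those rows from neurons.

Surface vessels form a distinctive pattern, and pia that comes away with a device carries that pattern along. This gives me a way to test the draft. Collagen brightness alone cannot, because both healthy pia and scar produce it.

From the video I need one frame of bare cortical surface and one showing the array's position and orientation. Together they place the grid on the original vessels. I will outline the collagenous vessel walls over the five rows, reverse the outline because I imaged from underneath, and compare branches. The technique is only lightly tested, so deliberately misaligned versions will be my control.

If the paths agree, at least some of the blanket predates the implant. I then need to know whether those rows ever got through it. Large spikes, including near the end, would argue against failed insertion or gradual lifting and point to pia shifting during explantation. Weak signals would decide nothing.

My paragraph will separate pial, probably fibrotic, and unresolved tissue, count no pia as encapsulation, and acknowledge that scar may coexist with it.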